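A treatment meant to remove one thing often removes others, and a hardy control may never notice. Microbiologists test whether a protein sits on a bacterium's surface by seeing whether added protease destroys it. But in leaky cells, the protease reaches inside as well. Their usual internal control can survive, possibly because it's less accessible, so the extra destruction passes for surface display. What carries over to other fields is that the procedure itself made something disappear.

Now try this one.

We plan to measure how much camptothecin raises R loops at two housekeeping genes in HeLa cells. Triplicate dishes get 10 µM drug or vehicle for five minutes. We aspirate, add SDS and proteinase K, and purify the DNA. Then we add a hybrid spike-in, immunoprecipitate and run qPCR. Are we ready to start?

Look at the lysis. We're asking it to strip away protein and spare everything else, and steps like that tend to take fragile bystanders with them. Our SDS extraction is their protease, our induced hybrids are their internal protein, and our spike-in, which never meets the lysis buffer, is their sheltered control. The drug holds topoisomerase I on nicked DNA. Denature it there, and the nick stays open, probably letting nearby hybrids unwind. Their loss exaggerated the answer, whereas ours understates it, because vehicle cells have few such nicks.

So we need one change. Immediate lysis hides real gains, and the cells need time to reseal. Take off the drug, rinse with PBS, and give them about 15 minutes in warm, drug-free medium before the SDS goes on. Check that interval against immediate lysis in your own cells, and then hold it constant for every sample.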